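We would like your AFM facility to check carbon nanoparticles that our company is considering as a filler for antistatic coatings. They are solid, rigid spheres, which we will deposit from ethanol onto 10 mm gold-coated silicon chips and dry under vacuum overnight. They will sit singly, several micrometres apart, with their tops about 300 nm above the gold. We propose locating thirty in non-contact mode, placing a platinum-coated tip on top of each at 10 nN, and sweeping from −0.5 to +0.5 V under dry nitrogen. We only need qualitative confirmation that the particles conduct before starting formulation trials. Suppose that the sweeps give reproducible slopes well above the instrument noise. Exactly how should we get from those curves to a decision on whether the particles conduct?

My first inclination is to call any reproducible slope conduction, but I need to work out where else that current could come from.

Could it travel through surface water or leftover ethanol? Overnight vacuum and dry nitrogen make that unlikely. Stray capacitance gives an offset that reverses with sweep direction, rather than a steady slope. Neighbouring particles are micrometres away, and tunnelling across 300 nm is negligible. Contact resistance would spoil a conductivity value, but you only want a yes or no.

That reasoning assumes the tip is still on the particle. The spheres are located without contact, then measured under a 10 nN load. I wouldn't expect a solid, rigid sphere to flatten or be pierced, but only adhesion holds it in place. A slightly off-centre tip could roll or push it aside and land on the gold. That would give strong, reproducible slopes even with insulating particles, and thirty repeats could share the same fault.

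Would comparison with bare gold reveal it? Not reliably, because a conducting particle and gold might both saturate the amplifier, while a dirty gold contact could resemble a resistive particle. Height does distinguish them, since a tip on gold sits about 300 nm lower.

So I would keep your measurement and accept each curve on two conditions. First, the height recorded throughout the sweep must remain at that particle's top, about 300 nm above adjacent gold at the same load. Second, a non-contact image afterwards must show the particle still in place. Curves failing either condition say nothing about the particle, however clean they look.

If the accepted curves show your reproducible slopes, I would report that the particles conduct, state how many of the thirty qualified, and proceed to formulation. If none qualify, the result is undecided. I think carbon spheres will probably pass, and with the tip's position verified I would be highly confident in that call.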